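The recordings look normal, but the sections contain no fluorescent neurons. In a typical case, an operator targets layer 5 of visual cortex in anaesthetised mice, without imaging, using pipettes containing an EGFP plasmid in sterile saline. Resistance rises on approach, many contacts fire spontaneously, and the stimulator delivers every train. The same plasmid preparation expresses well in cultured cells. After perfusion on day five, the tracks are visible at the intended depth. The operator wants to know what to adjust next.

Suspect the saline first. It supports cell detection but can fail completely at labelling, so better contacts or more penetrations are unlikely to help. Sodium loading of permeabilised cells is a possible, untested cause.

Remake the fill with 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Filter after adding fluorescent dye and 50–300 ng/µl plasmid.

On the next attempt, stop once successive steps bring resistance 8–10% above baseline, and release pressure without sucking. If nothing fires within 1–2 minutes, try single 10–200 nA pulses lasting 2–5 ms, and reject unresponsive contacts. Begin electroporation near −12 V, using 0.5–2 ms pulses at 50 Hz for about a second. Resist raising the voltage to rescue expression, as this can label adjacent cells.

Test the fix in two or three mice, perfused after 4–7 days, expecting around two cells per dozen penetrations. This remedy has single-laboratory support and gives no reason to abandon a saline protocol that already labels cells in your preparation.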